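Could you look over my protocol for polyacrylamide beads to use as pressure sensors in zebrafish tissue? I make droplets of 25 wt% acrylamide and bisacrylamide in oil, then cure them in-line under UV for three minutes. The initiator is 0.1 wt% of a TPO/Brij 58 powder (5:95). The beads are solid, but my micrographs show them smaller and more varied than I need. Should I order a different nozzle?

That powder is mostly surfactant, which lowers interfacial tension and may be making your nozzle jet. Change the recipe first.

Try 0.001 wt% powder, using 10 mg of a 0.1 wt% stock per gram of solution, and settle on the lowest loading that gels reliably. Keep the monomer at 25 wt% and lengthen the illuminated tubing to give about 20 minutes.

These starting values come from another monomer, so check conversion by FTIR and size about 100 beads, aiming for a coefficient of variation below 10%. If they are undercured, add exposure before powder.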